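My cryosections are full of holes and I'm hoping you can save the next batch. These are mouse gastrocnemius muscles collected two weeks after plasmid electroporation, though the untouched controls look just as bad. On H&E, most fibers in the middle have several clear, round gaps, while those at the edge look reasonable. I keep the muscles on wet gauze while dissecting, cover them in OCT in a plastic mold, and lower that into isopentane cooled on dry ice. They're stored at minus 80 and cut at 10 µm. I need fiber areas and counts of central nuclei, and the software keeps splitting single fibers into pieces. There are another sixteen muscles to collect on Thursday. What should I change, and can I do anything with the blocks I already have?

This is almost certainly ice crystal damage, since the center freezes slowest and your controls have it too. Wet gauze adds water, the OCT and mold insulate the muscle, and dry ice only gets isopentane to about minus 78.

On Thursday, freeze each muscle promptly after dissection and blot it well first. Stand it on cork in a little tragacanth gum or OCT, leaving the belly bare. Cool isopentane in a metal cup in liquid nitrogen until white solid forms on the bottom, around minus 150 to minus 160. Plunge the muscle in for about 20 seconds with gentle movement, and let the bath recool between samples. Let the isopentane evaporate on dry ice, then store in prechilled tubes, handling only with cold forceps. If you can't get nitrogen, bare muscle in a large volume of dry ice and isopentane slurry should still be an improvement.

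Freeze and section a spare muscle beforehand. If holes persist, halve the belly crosswise before freezing and check that nothing warms on the way to the cryostat.

The existing blocks may be partly recoverable. Take one control, trim off the OCT, let it just thaw at room temperature, blot, and refreeze as above. This often closes many of the holes, but it can change fiber size, so use rescued blocks mainly for central nuclei and don't pool their areas with the new batch.

Before thawing anything, though, try laminin and DAPI staining. Segmenting on fiber outlines with MyoVision or Cellpose should stop most of the splitting, and may be all you need. Check a few fields by hand, and avoid measuring only the good edges, since fiber size and type vary with depth in the gastrocnemius.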